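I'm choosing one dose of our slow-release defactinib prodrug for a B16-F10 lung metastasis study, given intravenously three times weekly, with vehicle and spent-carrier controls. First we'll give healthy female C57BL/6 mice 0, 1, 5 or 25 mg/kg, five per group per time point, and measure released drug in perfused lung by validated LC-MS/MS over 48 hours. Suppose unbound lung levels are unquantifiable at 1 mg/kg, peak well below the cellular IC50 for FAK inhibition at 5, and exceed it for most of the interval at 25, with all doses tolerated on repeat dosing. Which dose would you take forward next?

The first thing to settle is whether the lung measurement represents drug available to inhibit FAK. Prodrug lodged in the lung could greatly outweigh free defactinib, so even slight release during processing could inflate the result. However, you are measuring released drug with a validated assay, which should cover that stability, and perfusion and the unbound correction deal with blood contamination and tissue binding. I see no reason to discount the comparison with the cellular IC50.

Next is whether something between 5 and 25 mg/kg would do. If the peak at 5 is, say, a third of the IC50, proportional scaling puts the peak at 25 below twice the IC50. That fits a flat, slow-release profile staying above it for most of the interval, and suggests little exposure to spare. Halving the dose could lose most of that coverage, with no tolerability problem to solve in exchange. Going higher might deepen inhibition, but would take you beyond the doses you know are tolerated.

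Three doses a week also means two gaps of 48 hours and one of 72. Levels will probably dip in the longer gap, but that extra day is only a seventh of the week. It could trim the effect without favouring either lower dose, since neither is likely to reach useful levels even with some accumulation.

Finally, healthy lung differs from lung bearing melanoma. Early B16-F10 deposits, though, are tiny and lie within tens of micrometres of capillaries, a distance a released small molecule can cover quickly relative to a two-day interval. Larger nodules may be less evenly exposed, but that gives no advantage to a lower dose. Any effect of the carrier on lung colonisation is already addressed by your spent-carrier group.

I would take 25 mg/kg forward, three times weekly, with the controls you have planned. I am confident that it is the right choice among these doses, while whether that exposure reduces metastatic burden is what the study will tell you.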